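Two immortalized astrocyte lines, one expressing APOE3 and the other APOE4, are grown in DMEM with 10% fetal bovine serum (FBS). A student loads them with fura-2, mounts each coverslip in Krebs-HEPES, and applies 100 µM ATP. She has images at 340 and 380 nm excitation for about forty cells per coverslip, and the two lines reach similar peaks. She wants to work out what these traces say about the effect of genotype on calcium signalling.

Start from what produces a peak. ATP triggers calcium release from the endoplasmic reticulum and entry across the plasma membrane. Both can depend on the bath, so write each genotype's peak in saline as P = S + W, where S is its peak in serum and W is the change caused by withdrawal. The measured difference is then:

P4 − P3 = (S4 − S3) + (W4 − W3).

Withdrawal boosts release and entry in APOE3 cells but barely affects APOE4 cells. With S4 roughly 2.5 times S3, W4 near zero, and W3 close to S4 − S3, the terms cancel. Since W3 develops within 2-5 minutes and persists overnight, neither hurrying nor waiting helps. Saline traces cannot separate S from W, so S must be measured directly.

1. Prepare phenol-red-free DMEM with 10% FBS from one lot, buffered to pH 7.4.
2. After loading, wash three times and de-esterify for 20-30 minutes in this medium. That covers the five minutes needed to reverse withdrawal.
3. Record a baseline at 37°C and apply 100 µM ATP, with serum in both the perfusate and the stimulus.
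4. To obtain W, move parallel coverslips to saline five minutes before recording. Return some to serum for five minutes to test reversal.
5. Subtract background at each wavelength and calculate R = F340/F380. Report resting R, the peak rise, and the fraction of that rise remaining after 20 seconds.
6. Across at least three passages, test the genotype-by-medium interaction, which estimates W4 − W3. Repeat with another serum lot, and check dye saturation if peaks remain equal.

The cancellation rests on limited evidence from one pair of lines, so use step 4 to confirm that only APOE3 peaks rise, and that they fall again in serum.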